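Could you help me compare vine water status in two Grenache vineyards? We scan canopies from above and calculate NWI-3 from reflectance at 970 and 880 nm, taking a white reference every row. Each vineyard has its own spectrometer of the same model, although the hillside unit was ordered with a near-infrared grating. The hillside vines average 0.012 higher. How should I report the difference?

Put both units on one scale first. Different gratings can offset this index despite white referencing, so your gap could be instrumental.

Scan the same vines simultaneously with both, from well watered to dry, matching height, field of view, panel and smoothing. Plot each valley-unit minus hillside-unit difference against the pair's mean. If there is no trend, add the mean difference to your hillside values. Otherwise, convert them by Deming regression. Confirm agreement on fresh vines, then report a vineyard difference only if it exceeds the combined sampling and calibration uncertainty.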